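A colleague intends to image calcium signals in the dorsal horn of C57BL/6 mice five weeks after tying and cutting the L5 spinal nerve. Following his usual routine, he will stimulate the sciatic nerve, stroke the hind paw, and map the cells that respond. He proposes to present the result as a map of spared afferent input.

The map needs evidence that L5 stays disconnected. In adult Sprague Dawley rats, cut L5 axons circumvent the ligature, conduct sciatic volleys by two weeks, and reach the paw by three to four. Whether mice do likewise is unproven, but the rat procedure is the place to start.

He should look ventral to the tie for a connecting strand and verify that sciatic stimulation drives the L4 root but not L5. Unless disconnection is confirmed, he should re-cut the stump and any regrowth just before imaging and check that evoked L5 activity is absent.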